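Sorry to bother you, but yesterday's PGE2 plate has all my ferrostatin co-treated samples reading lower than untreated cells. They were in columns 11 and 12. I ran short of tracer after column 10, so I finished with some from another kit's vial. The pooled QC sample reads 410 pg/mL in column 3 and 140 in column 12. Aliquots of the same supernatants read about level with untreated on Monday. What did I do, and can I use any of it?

The second tracer almost certainly caused this. In a competitive ELISA, a more concentrated or more active tracer gives more color, which reads as less PGE2. Your identical QC fell about threefold, so columns 11 and 12 don't belong on that standard curve.

1. Keep columns 1 to 10, provided the standards got the original tracer and 410 pg/mL is within your usual QC range.
2. Exclude columns 11 and 12, and record why. Don't multiply by 410/140, because a different tracer can change the curve's shape and one QC cannot correct that.
3. Keep Monday's results if that plate passed QC. Ferrostatin co-treatment being level with untreated is your best current answer.
4. Rerun the affected supernatants beside their untreated and inducer-only partners, in duplicate with a fresh curve. Use aliquots that have stayed at −80 °C if possible. If none remain, rely on Monday's values and confirm in your next biological replicate.

Next time, check the tracer volume before loading. At 50 µL per well, a full plate needs about 5.5 mL including reservoir losses. If that takes two vials, pool them first so the standards and samples get the same mixture. Spread treatments across the plate too, and keep placing a QC on each side, since that is what caught this.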